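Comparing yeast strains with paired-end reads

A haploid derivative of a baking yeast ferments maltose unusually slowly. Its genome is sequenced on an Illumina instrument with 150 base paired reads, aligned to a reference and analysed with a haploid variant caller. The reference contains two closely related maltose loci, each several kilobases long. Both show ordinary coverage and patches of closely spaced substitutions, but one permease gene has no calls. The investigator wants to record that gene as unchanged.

That conclusion needs evidence specific to the copy. In long repeats rich in variants, reads can align to the wrong locus, leaving mixed bases that a haploid caller passes over. An even exchange preserves coverage.

Compare allele fractions at both loci with those in single-copy DNA. Excess mixture, particularly involving the other copy's base, suggests misplaced reads. Short pairs cannot connect a long repeat's interior to unique flanks, so obtain spanning long reads or amplify and sequence each locus separately using flanking primers. Until then, record the permease as unresolved.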